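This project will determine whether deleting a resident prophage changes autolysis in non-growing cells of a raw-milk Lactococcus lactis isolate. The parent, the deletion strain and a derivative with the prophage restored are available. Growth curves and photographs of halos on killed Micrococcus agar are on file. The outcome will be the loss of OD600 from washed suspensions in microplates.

We will cross temperature (30 or 37 °C) with Triton X-100 (none or 0.05%), designating detergent-free 37 °C as a primary strain contrast. Detergent alone could conceal a membrane-dependent effect, and unsupplemented buffer at 30 °C could produce too little lysis to expose one. Matching halos would not exclude such an effect.

Three independent cultures per strain will be harvested near OD600 0.6, washed once in 50 mM potassium phosphate, pH 7.0, and resuspended to about 0.7. Each will supply all four conditions, with one plate per temperature. If wells are scarce, heat-killed controls will go first, and both 37 °C conditions will stay.

Readings will be taken every 15 minutes and blank-corrected, with percentage lysis defined as 100 × (1 − ODt/OD0). Strain gaps will be assessed within each condition against between-culture variation, then retested on a second day. Runs with little lysis will be extended and, if still flat, reported as uninformative.

Because precedent is limited, we assume no direction or size of effect. We will attribute a difference to the prophage only if restoration reverses it.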